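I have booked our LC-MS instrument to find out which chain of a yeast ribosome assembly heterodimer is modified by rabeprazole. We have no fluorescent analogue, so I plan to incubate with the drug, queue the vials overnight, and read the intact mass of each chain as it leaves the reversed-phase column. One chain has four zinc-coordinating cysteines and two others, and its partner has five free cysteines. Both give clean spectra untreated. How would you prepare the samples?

Alkylate the spare cysteines before adding drug, and skip the overnight wait. The adduct is a disulfide, so those seven thiols could remove it or shift it between chains. The spectrometer would report only its final location.

In reductant-free, chelator-free buffer at pH 7.5, treat the protein with a 100-fold molar excess of fresh N-ethylmaleimide (NEM) for 15 minutes. Zinc ligands mostly withstand this and remain reactive towards rabeprazole, but a 500-fold excess can destroy some sites. In a pilot sample, divide each chain's mass gain by 125 Da. You want about two and five, and a higher count on the first chain suggests damage to its site.

Leave the NEM in and add rabeprazole, trying a few micromolar for 2.5 to 10 minutes. Then acidify, desalt and inject promptly, without reduction. Look for an additional mass shift relative to protein given NEM alone, and confirm that DTT removes it.

Experience with this approach is slight, so also run an uncapped sample to see what difference it makes.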